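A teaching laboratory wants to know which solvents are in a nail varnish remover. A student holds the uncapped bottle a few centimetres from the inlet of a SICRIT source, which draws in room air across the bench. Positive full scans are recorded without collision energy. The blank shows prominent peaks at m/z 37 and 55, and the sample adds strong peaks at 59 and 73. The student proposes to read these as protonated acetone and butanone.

The energy deposited by proton transfer depends on the donor. When BH⁺ protonates M, removing the proton from B costs the proton affinity PA(B), and attaching it to M returns PA(M). The net release is therefore PA(M) − PA(B).

In a closed inlet fed with very dry cylinder gas, the donor can be m/z 29, probably N₂H⁺. Since PA(N₂) is 494 kJ/mol, small ketones release over 300 kJ/mol on protonation and can fragment almost completely. A peak at 59 could then come from a larger ketone.

Here the source draws room air, and the blank contains the water clusters at 37 and 55. With PA(H₂O) at 691 kJ/mol and these ketones at about 810–830, H₃O⁺ releases only around 120–140 kJ/mol, and its hydrates release less. The protonated molecules should survive, so the student's reading is appropriate and no added humidification is needed.

Subtracting one mass unit gives 58 and 72, consistent with acetone and butanone. The student can go ahead and compare with standards as usual, since mass alone does not exclude isomers.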